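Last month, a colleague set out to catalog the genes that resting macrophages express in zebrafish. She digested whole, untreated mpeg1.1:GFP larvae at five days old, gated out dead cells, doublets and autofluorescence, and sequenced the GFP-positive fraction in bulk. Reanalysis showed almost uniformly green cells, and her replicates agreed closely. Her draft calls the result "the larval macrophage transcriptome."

**Review:** That description needs evidence beyond GFP. Larvae this young already have neutrophils, metaphocytes, NK-like cells and dendritic-like cells that express *mpeg1.1*. They survive her gating and count as pure on reanalysis, so the catalog probably includes their genes.

She should repeat the sort, requiring both GFP and a red *mfap4* reporter. Because related cells may share that reporter, she must verify by qPCR that *lyz*, *epcam*, *eomesa* and especially *flt3* are depleted relative to her original gate. If validation fails, she should sequence single cells and sum only macrophage counts per replicate.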